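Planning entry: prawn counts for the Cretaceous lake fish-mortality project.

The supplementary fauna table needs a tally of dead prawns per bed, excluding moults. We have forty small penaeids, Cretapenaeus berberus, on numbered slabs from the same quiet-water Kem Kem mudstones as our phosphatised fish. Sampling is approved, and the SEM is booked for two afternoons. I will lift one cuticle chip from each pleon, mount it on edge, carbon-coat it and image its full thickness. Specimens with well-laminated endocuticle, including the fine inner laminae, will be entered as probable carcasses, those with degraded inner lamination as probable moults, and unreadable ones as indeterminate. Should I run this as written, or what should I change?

Would a shed skin of this prawn actually fail my carcass test? I am borrowing a rule from heavily calcified lobsters, and I have no known moult of Cretapenaeus against which to calibrate it. Resorption before shedding makes the rule plausible, but does not guarantee a visible change in such thin cuticle.

That is as far as inference takes me. What has been found experimentally in these fossils, and could not have been predicted, is that moults can keep their fine inner laminae and look just like carcasses in section. The basis is small and the explanation untested. Sectioning a moult recognised on other grounds would reveal the problem, whereas forty unlabelled chips would not.

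Those other grounds can supply the tally themselves. Mudstones that phosphatise fish may preserve prawn muscle, and quiet water makes selective loss of the carapace hard to blame on currents.

I will abandon lamination scoring, given the risk of overcounting deaths, and classify whole animals by muscle. Its presence means carcass. Its verified absence, in beds that normally preserve it, means moult, supported by a missing carapace. Anything else stays indeterminate.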